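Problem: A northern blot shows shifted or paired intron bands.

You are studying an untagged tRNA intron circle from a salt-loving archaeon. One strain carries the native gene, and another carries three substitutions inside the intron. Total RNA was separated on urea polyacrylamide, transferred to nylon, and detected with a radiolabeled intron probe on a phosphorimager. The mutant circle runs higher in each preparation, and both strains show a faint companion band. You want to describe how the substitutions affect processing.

Most people first size the bands against a ladder and search the precursor for alternative cut sites that would fit. This can manufacture a splicing error. A blot inherits the behavior of its gel, and circles may remain partly folded in urea. A few substitutions can slow a circle of unchanged length, and two bands can yield the same junction. Repeating the blot cannot settle the matter, because such shifts can be reproducible.

1. For now, describe the mutant as slower for an undetermined reason. Leave out any suggestion of altered cleavage.

2. Predict both circles using the normal boundaries. Include the substitutions, which stay in the circle and could change its fold.

3. Reverse transcribe RNA from each strain and amplify with primers facing away from each other. A series of products separated by one circle length supports circularity.

4. Sequence the junctions and align them to the corresponding precursors. This step decides the question. Retained exon bases or missing intron bases show changed boundaries, whereas matching junctions argue against them however striking the blot looks. Read several clones, or recover each band from a duplicate gel, so that the faint species is not missed.

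5. Measure efficiency separately. Divide circle signal by the sum of circle and precursor signals in each lane, using independent cultures. Compare both with a loading control, since a less stable precursor raises the fraction.

6. Confirm equal detection. The probe should bind a region that the mutations leave untouched. To check, blot equal amounts of both precursors transcribed in vitro and compare their signals.

If the junctions match, state that you detected no change in splice sites, and name conformation or base modification as the leading, unproven explanations. Little is known about how common or how large these shifts are across organisms, so check each shifted mutant by sequencing. Some may have a cut that really has moved.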